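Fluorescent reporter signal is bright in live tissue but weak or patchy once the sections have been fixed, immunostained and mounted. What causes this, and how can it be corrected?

The usual cause is that fixation or a staining step has damaged the fluorescent protein. Methanol, acetone, prolonged fixation, heat retrieval and peroxide blocks are the main offenders. Use fresh, methanol-free 4% paraformaldehyde at pH 7.4, for about 15 minutes on sections or 4 to 24 hours at 4°C for blocks, depending on size. Cryoprotect in 30% sucrose, avoid paraffin, and omit harsh steps where possible.

Patchiness points more towards underfixation, which lets soluble reporter wash out, especially from tissue frozen unfixed. Fix before freezing, perfuse or cut smaller pieces, and never let sections dry during staining.

Mounting is the next suspect, since acidic, solvent-based and some hardening media dim reporters. Use an aqueous medium around pH 8, keep slides cold and dark, and keep nail varnish away from the tissue.

To find the culprit, image adjacent sections in PBS after cutting, after staining and then after mounting, at identical settings. Loss in the first implicates fixation or freezing, while a later drop identifies the stage to change.

If a harsh step is essential, detect the reporter with a matching antibody, such as anti-GFP at 1:500 to 1:1000 overnight. This often rescues existing slides too, because the epitopes outlast the fluorescence, although it cannot recover protein that has washed away.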